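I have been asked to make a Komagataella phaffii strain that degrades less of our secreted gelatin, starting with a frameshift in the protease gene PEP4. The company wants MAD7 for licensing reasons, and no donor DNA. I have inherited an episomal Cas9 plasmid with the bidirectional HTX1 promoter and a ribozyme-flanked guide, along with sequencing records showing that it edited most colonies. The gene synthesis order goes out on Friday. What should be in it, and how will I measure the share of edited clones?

My first thought is to swap the nuclease and keep the rest. But that would keep the SV40 nuclear localization signal, which serves Cas9 well and usually leaves human-codon MAD7 nearly ineffective in this yeast. I want the signal from the host's Set7 protein instead.

So I will order full-length MAD7 without its stop codon, then the Set7 signal in frame, then a stop. SV40 comes out, because I have no evidence on stacking the two.

The DNA encoding MAD7 is part of the same decision. Even with Set7, one human optimization may edit a minority of colonies and another nearly all. I will copy a sequence validated with Set7 exactly and write "do not reoptimize" on the order. If I cannot get one, I will compare several.

Support for this pairing is narrow, so I will first target GUT1, score 40–70 random colonies for poor growth on glycerol, and sequence several. A low rate sends me back to the signal and coding sequence as well as the guide. Then I can try several PEP4 guides.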